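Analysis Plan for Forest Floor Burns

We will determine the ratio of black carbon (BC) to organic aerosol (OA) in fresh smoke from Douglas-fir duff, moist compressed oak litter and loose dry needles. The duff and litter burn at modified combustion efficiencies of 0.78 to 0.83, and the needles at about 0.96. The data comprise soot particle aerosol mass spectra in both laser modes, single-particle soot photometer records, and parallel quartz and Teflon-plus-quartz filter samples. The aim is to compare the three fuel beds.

Combustion efficiencies near 0.8 mark the duff and litter as smoldering fuels, whose organic-rich particles are liable to char in the spectrometer's laser. This is the probable reason that such smoke yields abundant C₅⁺–C₂₅⁺, enough to exaggerate BC by about an order of magnitude. We will therefore quantify BC from C₁⁺–C₄⁺ alone for all three fuels. Ending at C₅⁺ would retain the strongest spurious ion, and laser-made carbon cannot be eliminated through peak fitting or laser-off subtraction.

1. High-resolution fits will cover C₁⁺–C₂₅⁺ and treat C₅⁺ and C₂H₄O₂⁺ as separate peaks at m/z 60.

2. Only the clusters at m/z 12, 24, 36 and 48 will enter BC. Because organics also yield C₁⁺, its value will be set to C₃⁺ multiplied by the calibrant's C₁⁺/C₃⁺ ratio.

3. Nitrate-equivalent signals will be converted by BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). Here CE denotes collection efficiency, and RIE denotes relative ionization efficiency determined with an identical ion list.

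4. Each BC value will be paired with OA from its own laser-on interval, since the lower laser-off readings would bias BC/OA upward.

5. We will examine Σ(C₅–C₂₅)/Σ(C₁–C₂₅) as a function of combustion efficiency, flagging burns where it approaches 0.9 and C₅⁺ stands out.

6. Filters from every fuel will provide thermal-optical elemental carbon (EC) and organic carbon (OC), with OC on the quartz behind Teflon deducted as adsorbed vapor. Restricted and unrestricted BC/OA will both be compared with EC/(1.8 × OC), using measured OA/OC instead of 1.8 where available. We expect either sum to serve for needles, but only the restricted one for duff and litter. The photometer will be secondary because its laser may also char organics.

The cutoff has not been established across instruments, and its mechanism remains unconfirmed. Our conclusions will concern filter-checked ratios rather than absolute BC, and will not extend to materials with authentic large clusters, such as fullerene-rich soot.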